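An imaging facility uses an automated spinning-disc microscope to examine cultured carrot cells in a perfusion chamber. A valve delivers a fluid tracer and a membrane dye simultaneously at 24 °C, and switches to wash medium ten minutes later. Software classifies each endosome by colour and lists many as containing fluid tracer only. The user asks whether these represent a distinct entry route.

A cell wall stands between the perfused medium and the membrane.

1. Why does that matter despite simultaneous delivery? The wall may slow the dyes unequally, so early vesicles can contain just one.

2. How should the run change? Supply both dyes together, ice-cold, for about 45 minutes while endocytosis is arrested, then wash cold and warm up. Verify the timing and recovery for carrot.

3. Which outcome would undermine a distinct route? At matched chase times, nearly all fluid-positive endosomes would carry membrane dye after cold loading, but far fewer after warm loading.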